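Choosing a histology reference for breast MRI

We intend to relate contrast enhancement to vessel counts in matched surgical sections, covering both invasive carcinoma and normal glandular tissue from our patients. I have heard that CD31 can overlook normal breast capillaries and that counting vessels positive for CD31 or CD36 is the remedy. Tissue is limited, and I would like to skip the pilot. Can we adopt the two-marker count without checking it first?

No, spend a few sections on the check. Normal lobular capillaries can indeed be CD36-positive with neither CD31 nor von Willebrand factor detectable, while invasive carcinoma vessels have CD31 and mostly lack CD36. That can depress your normal counts and distort their relationship with enhancement.

However, laboratories do not all get the same result. The likeliest explanation is that many of these capillaries hold a little CD31, in which case a sensitive stain may already find them. CD36 also labels adipocytes, and pericytes might account for part of its signal, so an unvalidated count can bring errors of its own.

Stain normal and carcinoma sections for CD36, laminin and CD31, trying both your standard CD31 conditions and more sensitive ones. Call a CD36-only structure a vessel only when it is sheathed in laminin and has a lumen, red cells in single file or continuity with a CD31-positive vessel. Compare counts with and without those vessels, especially within lobules.

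If a CD31 stain recovers almost all of them, make it your MRI reference throughout. If both fall short, take the validated two-marker count as your first choice.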